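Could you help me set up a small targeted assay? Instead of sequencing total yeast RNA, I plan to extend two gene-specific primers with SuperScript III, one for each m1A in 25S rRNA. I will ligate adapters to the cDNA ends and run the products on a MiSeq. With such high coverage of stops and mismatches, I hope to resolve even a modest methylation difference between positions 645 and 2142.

Put your effort into an independent measurement before buying coverage. SuperScript III gives a much weaker signal at 2142 than at 645 even though they are equally methylated. Extra reads cannot distinguish scarce methylation from poor detection.

For each target, add stops to mismatches and divide by all reads arriving there, including the stopped ones. Take this initially as a plausible minimum for the methylated fraction.

Because your goal is a difference between sites, obtain the two single methyltransferase knockouts and purify 25S rRNA from each. Split each preparation between your targeted assay and nucleoside liquid chromatography–mass spectrometry with an isotope-labelled standard. You need the knockouts because digestion loses positional information, so each sample must carry only one m1A site.

Calculate the 2142-to-645 ratio twice, once from sequencing signal and once from m1A per rRNA molecule. If the ratios differ by more than measurement error, your assay detects the sites unequally. Base any claim of a methylation difference on the mass spectrometry.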